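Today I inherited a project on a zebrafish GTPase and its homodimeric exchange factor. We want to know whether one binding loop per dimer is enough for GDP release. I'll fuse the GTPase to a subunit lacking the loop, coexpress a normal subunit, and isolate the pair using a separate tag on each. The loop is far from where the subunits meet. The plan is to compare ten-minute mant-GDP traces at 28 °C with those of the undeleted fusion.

A fast trace would tempt me to say that one loop suffices, but that assumes my dimers still have one loop each. The equivalent deletion in tethered MglA–MglB yields a partly disassembled preparation containing free full-length dimers. Its GDP release is close to normal even though hydrolysis, GDP association and GMPPNP exchange suffer. A fish protein needn't behave like a bacterial one, but the designs are too alike for me to skip checking.

I'll add the opposite deletion, the double deletion and unfused controls. Every construct, including the undeleted fusion, will sit for ten minutes at 28 °C in assay buffer at cuvette concentration. Then I'll gel-filter it and identify the peaks by light-scattering mass or by chain ratio on a gel, as elution position can't be trusted to distinguish them. I'll also measure association and analogue exchange against the undeleted fusion.

If the mutant splits, its trace gets reported as coming from a mixture. I'll claim that one loop suffices only from a one-loop construct that remains assembled and active.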